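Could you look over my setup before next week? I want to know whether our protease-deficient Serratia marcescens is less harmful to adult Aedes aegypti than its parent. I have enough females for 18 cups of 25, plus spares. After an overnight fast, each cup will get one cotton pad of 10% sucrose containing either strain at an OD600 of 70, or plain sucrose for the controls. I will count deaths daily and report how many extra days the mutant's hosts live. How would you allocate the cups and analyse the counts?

The most important change is to add a separate source of water. With one pad, exposed females have only a thick bacterial suspension to drink, so their deaths will reflect water restriction as well as infection. Your controls cannot correct for this, because plain sucrose doubles as clean water.

Nor can you assume that the penalty cancels between strains. Water may add only a few days of life with a virulent parent but well over a week with an attenuated mutant. You could rank them correctly and still understate the gap by a week or so. Those sizes rest on limited evidence and may vary with humidity and feeding schedule, so measure your own.

1. Assign six cups each to parent, mutant and control, all from one cohort. Give three of each six a second pad holding sterile water, too far from the sugar for liquid to wick across. Leave the others without water. If numbers fall short, keep the watered cups.
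2. Keep water available throughout and replace it daily. Renew all sugar pads on one schedule, and never offer clean sugar beside the bacteria.
3. At 24 to 48 hours, plate about six guts from spare cups of each of the six groups on selective agar. Look for at least four positives per exposed group and none in controls. Count gut bacteria again later to detect clearance.
4. For each treatment, subtract median survival without water from median survival with it.
5. Repeat with fresh cohorts, then test the strain-by-water interaction in a survival model that accounts for cup and cohort.

If excess deaths persist with water, thirst alone is an unlikely cause. Longer survival at similar gut loads suggests water stress, whereas lower loads mean that reduced intake or clearance could explain the benefit. Report the gap between strains separately for each condition.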